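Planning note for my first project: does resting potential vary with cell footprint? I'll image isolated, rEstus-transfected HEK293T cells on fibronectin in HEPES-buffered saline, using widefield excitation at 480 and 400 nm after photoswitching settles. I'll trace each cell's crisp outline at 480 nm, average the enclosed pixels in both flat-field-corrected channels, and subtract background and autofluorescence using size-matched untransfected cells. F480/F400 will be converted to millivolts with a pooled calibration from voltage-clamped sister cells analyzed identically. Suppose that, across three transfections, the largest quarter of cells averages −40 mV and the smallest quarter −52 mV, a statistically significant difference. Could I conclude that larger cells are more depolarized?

The measured quantity is a fluorescence ratio, so the 12 mV difference is real only if large and small cells give the same ratio at the same voltage.

Several possible differences are already handled. Ratioing cancels the amount of sensor, flat-field correction removes uneven illumination, and waiting removes the photoswitching transient. Size-matched blanks address autofluorescence, while using isolated cells excludes electrical coupling to neighbors.

The location of the sensor remains a concern. Averaging all enclosed pixels in widefield combines plasma membrane fluorescence with that from the endoplasmic reticulum, Golgi and endosomes. This internal pool does not follow the plasma membrane potential, and untransfected cells cannot correct for it because they contain no sensor. A crisp outline shows that some protein reaches the surface without establishing what fraction. That fraction could readily vary with footprint, since spreading and growth change the proportions of surface and internal membrane.

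For a rough illustration, suppose that the response is linear, internal sensor reads as 0 mV, and every cell rests at −46 mV. If the calibration cells have 25% internal signal, cells with 15% would read about −52 mV and cells with 35% about −40 mV. These fractions are hypothetical, and the actual bias could run either way, but a moderate difference in localization could produce the whole result. Pooled calibration corrects only for the average cell, and a systematic bias would recur in all three transfections, so statistical significance does not exclude it.

The voltage-clamped cells offer a direct test. Their ratios can be compared against footprint at a common holding potential near −45 mV, with further recordings if either size extreme is missing, and the resting values recalculated using size-specific curves.

As it stands, a size-dependent calibration error is too plausible to conclude that larger cells are more depolarized. That conclusion would be justified if the difference survives calibration by size.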